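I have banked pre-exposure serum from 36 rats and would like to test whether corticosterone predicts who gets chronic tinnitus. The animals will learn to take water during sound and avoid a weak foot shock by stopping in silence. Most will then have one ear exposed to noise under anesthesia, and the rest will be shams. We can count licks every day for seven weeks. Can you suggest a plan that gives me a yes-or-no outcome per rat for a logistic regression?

Silent lick counts reflect both what a rat hears and what licking currently costs it. A baseline collected under shock is therefore a valid reference only while that cost stays the same. Stopping shocks after exposure may seem protective of the signal, but it drives even controls over the cutoff, leaving your regression with false cases. Sparse, mild shocks can maintain suppression without erasing tinnitus-like licking.

**Train the task.** Interleave about 200 sound and 50 silent eight-second trials at random, using five frequency bands. Every third lick during sound earns water, and silence earns none. Give each rat the smallest one-second shock that ends spout contact, typically 0.25–0.75 mA, only after two seconds of silence have passed. In final training, shock half of silent licks or fewer, allowing no more than two shocks per preceding band and ten per session.

**Fix the reference.** Compute licks per silent trial by preceding band. Discard lick-free runs starting with a sound trial, which indicate inactivity. Use the top of four stable baseline sessions, roughly one lick per trial, as the cutoff.

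**Change nothing after exposure.** Above all, keep every animal, sham or exposed, on its established current and schedule.

**Code the outcome.** Enter "yes" when any band is consistently above the cutoff over weeks five to seven. Earlier positives are often temporary.

**Validate, then fit.** Shams should remain within the cutoff, sound licking should be unaltered, and both outcome groups should have similar hearing thresholds. Give "no" rats salicylate at 350 mg/kg intraperitoneally, with a saline control, and test three hours later. Silent licking should climb and then settle within five days. Regress the outcome on corticosterone in exposed rats only.

Support for this approach comes from males exposed awake in both ears, so pilot your exposure to see whether it yields enough cases. The outcome is also only a behavioral proxy, and a rat that seems to recover may have relearned the task.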